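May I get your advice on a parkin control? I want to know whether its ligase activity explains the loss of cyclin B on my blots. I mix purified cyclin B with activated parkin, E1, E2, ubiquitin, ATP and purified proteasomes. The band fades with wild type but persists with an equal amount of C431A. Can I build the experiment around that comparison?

Your bands show how much of the cyclin you added remains unmodified and intact. In cells, synthesis also affects those bands, and a C431 mutant can mislead by losing transcriptional repression along with ligase activity. Your purified mixture makes no RNA or protein, so C431A is an appropriate control. Run matched time courses with wild type, mutant and no parkin, normalizing to time zero. Include a proteasome inhibitor condition and inspect the upper blot to distinguish destruction from ubiquitin-shifted bands. Read the mutant-sensitive loss as ligase dependent.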